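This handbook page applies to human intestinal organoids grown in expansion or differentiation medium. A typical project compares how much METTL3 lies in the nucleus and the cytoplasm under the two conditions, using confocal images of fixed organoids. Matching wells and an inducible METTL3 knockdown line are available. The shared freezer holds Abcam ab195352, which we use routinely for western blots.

1. Stain with Proteintech 15073-1-AP. Our ab195352 largely misses cytoplasmic METTL3 in immunofluorescence, even though it passes knockdown validation.
2. Titrate against knockdown organoids in both compartments, because background can resemble cytoplasmic protein.
3. Confirm cytoplasmic detection against fraction blots and, where practical, tagged METTL3. The supporting evidence is from one laboratory, so each lot and cell type needs checking.
4. If you have only ab195352, fractionate and blot with purity markers. It detects both pools once they are denatured, whereas image processing cannot restore missing staining.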